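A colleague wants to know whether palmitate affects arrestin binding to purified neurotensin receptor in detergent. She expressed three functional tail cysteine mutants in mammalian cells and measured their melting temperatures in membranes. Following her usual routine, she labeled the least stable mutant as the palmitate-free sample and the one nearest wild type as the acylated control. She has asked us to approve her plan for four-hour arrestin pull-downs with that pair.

A membrane melting temperature reports how well a substitution is tolerated in a bilayer, and it does not reveal whether the residue carried palmitate. Her labels could therefore be backwards. The apparently normal control might lack palmitate and unfold in detergent, while the weak mutant might be acylated and purify well. The pull-down would then mistake receptor decay for an effect on arrestin recognition.

She should first digest wild type and all three mutants with trypsin or chymotrypsin, leaving out reduction and alkylation to spare the thioester. Tandem mass spectra showing a 238.23 Da addition on cysteine will locate the modification. Failure to see it cannot by itself establish absence.

She should also rank all four purified proteins in pull-down buffer with the same ligand and cholesteryl hemisuccinate levels. This means warming them to around 41 °C, icing aliquots over time and dividing background-corrected activity by its initial value. Reversals are documented too narrowly to predict her outcome.

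Only then should she choose the pair, measure survival over four hours at the pull-down temperature, and compare arrestin binding per amount of active receptor.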